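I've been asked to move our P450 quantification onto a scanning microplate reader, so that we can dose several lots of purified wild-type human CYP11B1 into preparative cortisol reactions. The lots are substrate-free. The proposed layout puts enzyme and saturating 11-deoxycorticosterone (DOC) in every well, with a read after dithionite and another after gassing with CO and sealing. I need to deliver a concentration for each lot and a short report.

Changing the instrument leaves the chemistry as it was. Dithionite reduces just part of DOC-saturated CYP11B1, in a well as in a cuvette. The CO result can come out low, and we would then add more enzyme than intended. Replicate wells wouldn't reveal a bias they all share.

I'll give each lot two sets of wells at about 1 µM enzyme, at room temperature, with matched blanks. The buffer can be 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. I need the liquid's path length too, so I can normalize every absorbance to 1 cm.

The first set gets 5 mM Cymal-5 and no DOC, since this detergent allows the wild type to convert completely. Dithionite follows, then CO under the hood, with an absolute scan after each addition. I want the 448 nm band, without a residual ferric peak near 392 nm or a band near 420 nm pointing to P420. After subtracting the reduced scan, I get µM from (ΔA450 − ΔA490) / 0.091.

The second set, on a separate plate, gets only 400 µM DOC. Once I see the high-spin peak near 392 nm, A393 / 0.096 gives my other estimate in µM. Both need multiplying by the dilution factor.

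In the report I can safely write, "DOC-bound enzyme reduces incompletely and can be undercounted, probably because ferric heme does not bind CO." Stating that a low redox potential is responsible, or quoting a fixed correction factor, would go too far. Likewise, "Cymal-5 was excluded from the reactions as a precaution" would be fair, while calling it an inhibitor would overreach.

I'll dose from the CO value for lots that convert cleanly and match their ferric estimate. The rest I'll dose from A393, listing their CO values as minimums.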